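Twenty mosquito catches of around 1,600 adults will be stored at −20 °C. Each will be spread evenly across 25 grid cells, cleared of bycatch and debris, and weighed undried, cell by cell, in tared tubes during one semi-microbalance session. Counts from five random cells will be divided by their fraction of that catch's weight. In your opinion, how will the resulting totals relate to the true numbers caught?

The calculation assumes that the five counted cells contain the same number of mosquitoes per milligram as the whole catch. Each cell will hold about 64 adults, so about 320 will be counted. What matters is whether these differ systematically from the remainder.

Water content is the obvious candidate, since undried mosquitoes can lose moisture in the trap, in the freezer and on the bench. However, each catch is its own reference, so differences between catches cancel, as does any proportional loss shared by its cells. Drying during weighing cancels less exactly, because later cells may lose more. Yet a 10% error would require the counted cells to be about 10% lighter or heavier per insect than the catch average. All cells receive the same handling, the total is the sum of those same weighings, and random selection favours neither early nor late cells. Uneven drying should therefore add only a little scatter.

Cells will also differ in their mix of species, sexes and blood-fed females. If individual mass varies by roughly 50%, a well-mixed sample of 320 out of 1,600 estimates mean mass with a standard error of roughly 2.5%. Clumping would increase this, but even spreading limits it, and the bias from using a ratio is negligible by comparison.

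Weighing error, including static or condensation on tubes, is likely to be smaller. At roughly 1–3 mg per adult, a cell holds roughly 60–190 mg, so errors would need to reach several milligrams per tube to matter. That is far beyond ordinary semi-microbalance error with tubes at room temperature.

The totals should therefore lie close to the true numbers, scattered on both sides with no appreciable systematic bias. As a rough estimate, most should fall within 5–10%, or 80–160 mosquitoes in a catch of 1,600, and drying beforehand is unnecessary.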